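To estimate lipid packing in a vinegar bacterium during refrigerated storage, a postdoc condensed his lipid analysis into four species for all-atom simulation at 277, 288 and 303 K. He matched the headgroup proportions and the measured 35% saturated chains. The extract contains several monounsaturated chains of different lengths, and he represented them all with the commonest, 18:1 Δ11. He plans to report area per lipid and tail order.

Use 18:1 Δ9 for the unsaturated chains, even though Δ11 is the native form. Collapsing several chains into one removes irregularity that keeps a bilayer fluid, so his model may pack too tightly in the cold despite correct saturation. A double bond nearer mid-chain disturbs packing more and can compensate. He should retain the 35% saturated fraction, including the lipids with two kinked tails that it requires. This structural correction has a mixed record, so he should check area, thickness and order against a full-composition bilayer, especially at 277 K.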